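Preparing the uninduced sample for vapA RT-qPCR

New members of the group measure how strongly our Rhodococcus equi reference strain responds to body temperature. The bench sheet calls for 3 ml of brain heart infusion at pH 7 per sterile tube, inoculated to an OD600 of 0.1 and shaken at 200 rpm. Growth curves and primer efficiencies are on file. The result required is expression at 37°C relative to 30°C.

The words "sterile tube" allow plastic, which can lift vapA transcript dozens of times above its proper 30°C level.

1. Specify "glass" for starters and cultures at both temperatures, because correct temperature and pH cannot guarantee a low baseline.
2. If plastic is essential, run several tubes from every lot beside glass at 30°C, filled and shaken identically. Keep only lots agreeing within replicate scatter, since one product can vary.
3. Look for a roughly hundredfold temperature response, and inspect the vessels first if it is small. Checking matters because only one laboratory's evidence supports this advice.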